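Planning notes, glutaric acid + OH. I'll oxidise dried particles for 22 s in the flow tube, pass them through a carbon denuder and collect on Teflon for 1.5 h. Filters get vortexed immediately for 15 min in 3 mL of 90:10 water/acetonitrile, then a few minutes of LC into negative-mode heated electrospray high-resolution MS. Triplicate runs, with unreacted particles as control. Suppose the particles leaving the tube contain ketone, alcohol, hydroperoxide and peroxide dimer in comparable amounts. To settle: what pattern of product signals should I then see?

If everything survived and ionised equally, there would be four comparable deprotonated products: the ketone at m/z 145.014, the alcohol at 147.030, the hydroperoxide at 163.025 and the peroxide dimer at 293.051, beside a much larger glutaric acid signal at 131.035. All retain carboxyl groups, so all should ionise, although response factors could differ severalfold.

The larger concern is survival. The products spend up to 1.5 h on a filter, 15 min in mostly aqueous solution and further time in the LC before entering a heated source. The ketone and alcohol tolerate this reasonably well, but the peroxides have a weak O–O bond that is vulnerable to trace metals and heat. A hydroperoxide next to a carboxyl group can also decarboxylate and fragment, particularly as the anion. Prompt extraction limits storage losses but does nothing about the source. A tenfold distortion requires only a little over half to be lost at each of three stages, which is plausible here.

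These losses also feed the other signals. A secondary hydroperoxide can dehydrate to the ketone or be reduced to the alcohol, and dimer cleavage can give both. Triplicates would reproduce this bias, and unreacted particles contain no peroxide with which to reveal it.

The likeliest pattern is therefore dominant ketone and alcohol signals, with much weaker hydroperoxide and dimer signals, possibly near or below detection, despite comparable starting amounts. Weak peaks would not show that little peroxide formed. The size of the loss needs measuring, by carrying peroxide standards through the filter and extraction steps, lowering the source temperature and, ideally, comparing with gentle online ionisation. A ketone signal at the hydroperoxide's retention time would point to breakdown in the source.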